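Nitrite measurements are meant to track how much benzene a nitrate-using microbial culture has consumed. After heavy dilution, however, the community can make nitrite while leaving benzene untouched, probably by feeding on vitamins. Early consumption is then overestimated.

Silicone samplers likewise read too high for tissue pollutants, because they soak up contaminated fat as well. Organs contribute different amounts, possibly reflecting different fats, so no single correction works. In each case, two inputs receive one label.

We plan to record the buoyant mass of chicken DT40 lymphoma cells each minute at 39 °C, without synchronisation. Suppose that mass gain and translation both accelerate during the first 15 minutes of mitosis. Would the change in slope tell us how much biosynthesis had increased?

This plan also gives a pooled signal one label, so any second input would inflate the answer.

| Signal | Intended input | Other input |
|---|---|---|
| Nitrite | Benzene use | Probably vitamin use |
| Extracted pollutant | Load in silicone | Load in fat |
| Mass gain | Biosynthesis | Swelling, possibly via ions |

Swelling can produce the extra gain in mouse lymphoblasts despite rising translation. In chicken cells this is a suspicion to test.

- Reweigh with vehicle or the swelling inhibitor EIPA, trying 10 µM from one to four hours before mitosis onwards.
- Verify suppressed swelling, preserved G2 growth and unchanged translation.
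- If the excess then disappears, report it as swelling-associated, with translation reported separately.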